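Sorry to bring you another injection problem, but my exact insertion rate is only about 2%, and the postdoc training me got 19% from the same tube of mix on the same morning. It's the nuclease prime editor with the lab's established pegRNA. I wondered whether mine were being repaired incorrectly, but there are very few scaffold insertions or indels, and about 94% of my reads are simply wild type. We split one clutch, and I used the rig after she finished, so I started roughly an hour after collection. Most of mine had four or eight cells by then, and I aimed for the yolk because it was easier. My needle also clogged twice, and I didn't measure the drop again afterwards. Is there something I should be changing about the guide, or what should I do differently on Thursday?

Keep the guide, since 19% from the same tube shows that the reagents work. Mostly wild-type reads with few indels mean the editor rarely cut, which points to delivery. Late injection into the yolk is my best bet, followed by a drop that shrank after clogging.

For Thursday, I'd change these things:

- Have the needle loaded and calibrated before pulling the dividers, and inject at the one-cell stage, ideally within 30 minutes of fertilisation. If you share the rig, stagger the crosses so you each get fresh eggs.
- Aim for the cell, since the editor needs to get there early. Line embryos up in an agarose groove and pass through the yolk into the cytoplasm, using phenol red to see where the drop lands.
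- Match the postdoc's volume by measuring in oil on a micrometer (1 nl is about 124 µm across). Recheck after every clog or trim.
- Spin the mix hard for a few minutes and load from the top to reduce clogging.

Stop when they start dividing, even if you've only done thirty, then sequence eight to twelve individually alongside hers. If you're still low, alternate with her on one needle and have her watch your placement. It's worth practising with dye on spare eggs on Wednesday, as hitting the cell takes most people a few clutches.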